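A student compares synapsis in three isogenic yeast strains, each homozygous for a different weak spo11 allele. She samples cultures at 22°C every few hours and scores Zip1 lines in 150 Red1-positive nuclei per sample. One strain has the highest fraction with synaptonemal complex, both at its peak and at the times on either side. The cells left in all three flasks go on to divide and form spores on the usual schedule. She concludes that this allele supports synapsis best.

Counts like these arise by catching cells in prophase, with whatever synapsis they have achieved so far.

**1. When can such counts misrank alleles?** They can mislead after prolonged ndt80 arrest, when extra time lets some weak alleles synapse extensively while others gain little.

**2. Does that apply here?** It does not. Her cultures divided and sporulated on schedule, so they were not being held in prophase.

**3. What should she report?** She should give each strain's peak fraction of Red1-positive nuclei with synaptonemal complex and keep her ranking as it stands.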